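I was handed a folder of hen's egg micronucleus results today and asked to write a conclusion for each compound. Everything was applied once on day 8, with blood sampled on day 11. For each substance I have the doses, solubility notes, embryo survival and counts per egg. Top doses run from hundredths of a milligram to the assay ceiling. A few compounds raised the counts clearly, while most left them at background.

Micronuclei can only be counted in embryos that survive, so a flat result may just mean that the lethal dose lies below the detectably genotoxic one. Benzo[a]pyrene behaves this way on day 8. I therefore need to sort my negatives by what limited the dose.

Those with strong toxicity under 1 mg/egg get no verdict yet. I will request a single day-9 treatment, when embryos may withstand around double to ten times the amount. Range-finding has to start over and pass ten times the old limit, solubility permitting, or I lose the benefit. Then I need three or more doses up to the new limit, both controls and the same day-11 bleed. Daily dosing is tempting, but a larger cumulative dose is not known to improve detection.

My clear positives can stand. Compounds showing neither toxicity nor micronuclei instead need analytical proof of exposure in blood or allantoic fluid.

The basis for day 9 is narrow, so I will keep day 8 as our default and include benzo[a]pyrene to check the retest.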